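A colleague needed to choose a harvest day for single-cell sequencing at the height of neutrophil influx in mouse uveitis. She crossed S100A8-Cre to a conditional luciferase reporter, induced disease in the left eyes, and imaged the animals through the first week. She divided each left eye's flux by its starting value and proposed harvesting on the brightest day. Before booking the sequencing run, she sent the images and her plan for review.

The booking should wait, because this curve may not locate the influx. S100A8-Cre can fail to separate inflamed from healthy eyes in live mice, even when most infiltrating cells are neutrophils. Meanwhile, background across the head can shift severalfold between sessions. Her chosen day could simply be the day when everything was brightest.

She should return to the images and compute (left eye flux − right eye flux) / crown fur flux for each session. Values near zero would not establish that disease was absent. Optical coherence tomography can confirm uveitis, and a difference confined to excised, cleaned globes would point to masking.

No recalculation will rescue a line without contrast. I recommend repeating the time course with LysM-Cre, shielding the ears and snout and using the same calculation. This preference has only modest support, so a pilot must show scores above baseline and sham that parallel flow cytometry. Because LysM also marks monocytes and macrophages, she should verify the neutrophil share around the peak before fixing the harvest date.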